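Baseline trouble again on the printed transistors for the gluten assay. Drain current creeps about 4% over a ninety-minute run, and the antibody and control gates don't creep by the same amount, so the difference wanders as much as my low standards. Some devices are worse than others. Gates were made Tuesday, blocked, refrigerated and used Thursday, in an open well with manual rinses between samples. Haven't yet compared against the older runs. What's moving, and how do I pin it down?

My best bet is that the gates are still settling after refrigeration, shedding or rearranging blocker at different rates. Next is bias stress or water uptake in the printed channels, especially if each gate has its own channel or is read at a different time. Evaporation and uneven rinsing come third.

I'll start by overlaying the older runs, dividing current drift by transconductance to compare devices in millivolts. Drift that tracks gate age suggests the coating, while drift that tracks print batch suggests the channels.

Then I'll do a ninety-minute covered blank, logging both gates' open-circuit potentials against Ag/AgCl while separately running a channel with an Ag/AgCl gate. I'll leave the first half undisturbed and add mock rinses in the second.

If the gates diverge, I'll soak them in measurement buffer at room temperature for two hours and compare with freshly blocked ones. If the channel creeps, I'll presoak it, cycle until the transfer curves overlap, and apply bias only during readings. Steps at rinses mean fixing the volumes and reading delay and keeping the gates wet. If covering alone cures it, it was evaporation.

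Standards can wait until three successive blank differences agree within a third of my lowest signal. Failing that, I'll shorten the run and correct each gate using its own baseline slope, checking the correction on a blank run first. If the wander returns only with samples, I'll challenge fresh gates with an unrelated protein, since protein contact can shift even a blocked gate. If they move, overnight conditioning in a dilute second protein blocker may help, provided the gluten response survives.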